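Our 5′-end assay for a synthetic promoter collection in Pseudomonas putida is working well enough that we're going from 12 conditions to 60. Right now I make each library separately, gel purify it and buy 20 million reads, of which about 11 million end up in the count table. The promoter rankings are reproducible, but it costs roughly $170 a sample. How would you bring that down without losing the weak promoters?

I'd barcode early and pool, so that 60 preparations and gels become about five. Add a sample barcode and UMI at the first ligation or reverse transcription, then process pools of 12, each with its own PCR index. Spread replicates across pools and include a common reference RNA in each. Barcodes can bias ligation, so put random bases at the ligating end and first test them on RNA you've already measured.

Before buying fewer reads, subsample your existing data to a half and a quarter, and check replicate agreement among the weakest promoters you care about. About 100 independent molecules gives 10% counting noise. If half depth holds up, buy 10 million reads per sample and top up only the pools that fall short.

Also find out where the other 9 million reads go. Search them for the 3′ adapter, since short inserts can survive a gel cut and fail to align untrimmed. If they're common, trimming and realigning recovers reads for free. Count short inserts separately and check that they give the same starts and rankings before merging, as they may not reflect productive transcription. Dimers call for less adapter or a tighter cut, while rRNA and host transcripts call for priming on a shared reporter sequence, if you aren't already. Raising usable reads from 55% to 80% would give today's counts from about 14 million.

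If you'd rather not redesign a working assay, keep separate indexed preparations, pool before the gel and price a whole lane. That is also the better first move if sequencing makes up most of the $170.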